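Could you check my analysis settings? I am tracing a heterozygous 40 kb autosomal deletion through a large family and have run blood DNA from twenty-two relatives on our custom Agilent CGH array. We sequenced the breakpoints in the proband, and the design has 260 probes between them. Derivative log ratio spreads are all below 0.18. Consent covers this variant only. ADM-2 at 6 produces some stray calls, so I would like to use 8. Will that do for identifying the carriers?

Yes, use 8. I would hesitate if you were hunting for unknown variants covered by just a few probes. Those often score barely above 6, so a stricter setting drops them while sparing long, shallow artifacts. Your deletion is modest in kilobases, but the caller responds to probe count, and you have 260. The score is approximately the absolute mean log2 ratio times the square root of that count, divided by the noise. With a ratio near −1 and your noise level, it should be around ten times the threshold, leaving ample room even if the ratios are somewhat compressed.

Analyse all the relatives with identical settings, leaving centralization and GC correction on, and include the proband as your positive control. Restrict the output to the consented locus and its flanks. Assign carrier status wherever a loss matches the known boundaries and has the expected depth, and check that the others are flat across that stretch. Before returning results, confirm them in your usual way. A junction PCR would be convenient, since you already have the breakpoints.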